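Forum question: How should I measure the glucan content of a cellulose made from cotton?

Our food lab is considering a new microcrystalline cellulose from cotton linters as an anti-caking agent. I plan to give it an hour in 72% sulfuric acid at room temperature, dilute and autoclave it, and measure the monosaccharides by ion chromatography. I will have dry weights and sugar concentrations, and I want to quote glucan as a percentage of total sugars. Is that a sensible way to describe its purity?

Best answer: Calculate against dry weight first. Any cellulose that stays undissolved never reaches your column, so glucan comes out low, yet sugars scaled to 100% still look excellent. This happens with one batch of the hardwood grade Emcocel HD90, although Avicel PH-101 hydrolyses almost completely. The evidence goes no further than that batch, and specifications won't tell you how your cotton product behaves, so test it.

1. Weigh about 5 mg of dried powder in triplicate, and do the same with Avicel PH-101 as a control.
2. Add 50 µL of 72% sulfuric acid and wet the powder fully. Leave it for one hour at room temperature, mixing occasionally.
3. Carefully add 1.45 mL of water and autoclave at 121 °C for one hour.
4. Centrifuge, look for a pellet, and analyse the supernatant.
5. Work out the mass of each sugar in the whole tube. Multiply hexoses by 0.90 and pentoses by 0.88, add them up, and divide by the dry mass.

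That last figure matters most, and it should be close to 100%. Replicates can differ by several per cent, so a small gap alone proves nothing. Before attributing a gap to undissolved cellulose, rule out moisture, lignin, extractives and sugar degradation.

If the powder resists, ball-mill some and repeat with a four-hour swell at room temperature. Do both, since nobody knows how much each contributes. This gives considerably more glucose from Emcocel, though still not its whole mass. Compare your two treatments: extra glucose means the first was insufficient, while a drop in xylose or mannose means degradation.

Stay with one hour if you see no pellet and recovery matches Avicel within scatter. Otherwise, switch to milling and four hours if glucose rises and the other sugars hold, and quote glucan per dry mass together with whatever remains unaccounted for.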